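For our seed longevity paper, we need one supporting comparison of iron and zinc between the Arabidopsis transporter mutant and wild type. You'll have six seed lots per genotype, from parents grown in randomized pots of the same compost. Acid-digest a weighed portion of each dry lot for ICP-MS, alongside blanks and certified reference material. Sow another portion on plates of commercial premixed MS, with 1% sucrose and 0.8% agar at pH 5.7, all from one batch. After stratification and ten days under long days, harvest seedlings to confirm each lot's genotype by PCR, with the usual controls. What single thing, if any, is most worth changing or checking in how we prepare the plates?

With iron and zinc as the readout, my first thought is the metal content of the plates. MS supplies both, and agar can add variable amounts as impurities. That would matter if seedlings were going into the digest, but the ICP-MS uses a separate portion of dry seed that never touches the medium. Those metals were deposited while the parents grew in randomized pots of the same compost, and the blanks and reference material cover contamination and recovery. Washing the agar or making a defined medium could not improve that comparison.

So the plates only have to yield seedlings with amplifiable DNA. Could the mutant fail to grow on them? Some metal transporter mutants establish poorly when iron is scarce, but complete MS with 1% sucrose at pH 5.7 is a permissive medium, and even small or pale seedlings provide enough template at ten days. Sucrose or plentiful iron might hide a growth phenotype, but neither changes the genotype.

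Given the longevity angle, I also wonder about poor germination selecting which seeds get genotyped. To mislead, a lot would need to be mixed, with one genotype almost entirely failing to emerge. Nothing here suggests mixed or aged lots, substantial germination failure would be visible, and a different plate recipe would not revive dead seed anyway.

That leaves agar carryover inhibiting the PCR, or microbial contamination. Seedlings lift readily from 0.8% agar, ordinary sterile technique is adequate for ten days, and a failed reaction would show up with the usual controls and simply be repeated. Using one batch already keeps the medium uniform.

I see no plausible route by which plate preparation would distort the iron and zinc result, and little risk to the genotyping. I would make the plates as described.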